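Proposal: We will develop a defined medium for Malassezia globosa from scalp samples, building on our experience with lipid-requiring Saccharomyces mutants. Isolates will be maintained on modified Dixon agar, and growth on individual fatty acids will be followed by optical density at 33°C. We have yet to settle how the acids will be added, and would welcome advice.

Review: The open step is the one most likely to be filled by habit from another organism. Whatever keeps a nutrient in solution is part of the treatment, and can decide whether a new species grows at all.

Your experience will suggest Brij-58. However, starved M. furfur and M. pachydermatis don't grow on palmitic or oleic acid in it, while both acids work in Tergitol NP-40. The difference is unexplained, so its extension to M. globosa is only a suspicion, but you risk discarding usable ingredients.

Begin by testing each detergent at 1%, alone and with 1 mM palmitic acid diluted from a warmed tenfold stock. Suspend cells without Tween and starve them first, as residual lipid may flatter a poor carrier. Try three days, checking recovery in Dixon medium. Adopt Tergitol if it supports growth with palmitate and stays clear without it.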